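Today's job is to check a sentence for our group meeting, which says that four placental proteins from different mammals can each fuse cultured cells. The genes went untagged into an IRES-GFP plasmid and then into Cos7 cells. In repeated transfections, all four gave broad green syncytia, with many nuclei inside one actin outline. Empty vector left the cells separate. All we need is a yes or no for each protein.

The vector makes me pause, because a trailing IRES-GFP can cause a feeble fusogen to be missed. That matters when a well turns green without fusing, and I would then repeat the test with the untagged gene expressed by itself. Do I have any such wells among the candidates? I do not, since all four fused plainly and the empty vector did nothing. No activity has been overlooked, and nobody is asking me to rank them. I will mark yes for each and approve the sentence without any new cloning.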